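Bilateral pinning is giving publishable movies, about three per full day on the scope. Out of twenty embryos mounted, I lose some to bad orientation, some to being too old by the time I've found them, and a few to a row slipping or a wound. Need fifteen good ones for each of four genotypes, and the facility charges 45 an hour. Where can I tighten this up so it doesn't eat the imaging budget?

Move staging and orientation off the paid scope. Assuming eight-hour days, you're facing 20 days and 7,200, and five movies a day would cut that to 4,320.

1. Stagger 30-minute collections, age them about two hours at 25°C, and pick early cellularizing embryos under a dissecting scope.
2. Orient them on agar, transfer to a glued coverslip, and reject any that roll.
3. Bring six to eight per slide, save all positions first, and burn oldest first.
4. Film several at once if your frame interval allows, dropping any that wound or slip. Log those losses by genotype.

Keep the laser settings, since burn failures are a minor loss. To reduce slips, focus each row where the cells meet the vitelline membrane, as burns a few microns deeper tend to let go. Try two half-day bookings first, ideally with a colleague mounting the next slide, and compare movies per paid hour.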